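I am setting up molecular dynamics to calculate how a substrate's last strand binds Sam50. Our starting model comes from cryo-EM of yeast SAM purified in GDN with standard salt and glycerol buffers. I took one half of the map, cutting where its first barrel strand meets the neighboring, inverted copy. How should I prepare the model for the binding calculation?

That inverted neighbor touches the very edge your substrate should bind. It probably attached in detergent, and deleting it leaves a potentially distorted gate. Obtain a monomer structure before calculating anything. Have your colleagues extract, wash and affinity-elute SAM in 200 mM arginine, then perform size exclusion without it. The benefit needs checking for your complex, so ask for blue-native PAGE beside an untreated sample. If pairs still dominate, thermal stability and aggregation measurements can nominate other additives for the same early treatment and gel check.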